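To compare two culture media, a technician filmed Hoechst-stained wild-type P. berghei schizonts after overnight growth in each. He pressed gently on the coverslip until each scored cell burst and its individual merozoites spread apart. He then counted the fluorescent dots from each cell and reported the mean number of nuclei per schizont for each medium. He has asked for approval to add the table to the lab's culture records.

Dots like these arise as the parasite copies its genome and separates the copies, with the final nuclear division occurring as merozoites form. In a schizont arrested before that point, several dots can occupy one nucleus and inflate the nuclear count. His cells, however, came apart into individual merozoites, so segmentation was complete and each dot represents one daughter nucleus. A separate Giemsa count is unnecessary. The table can go into the records as labelled, and he can compare the media across independent cultures in the usual way.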